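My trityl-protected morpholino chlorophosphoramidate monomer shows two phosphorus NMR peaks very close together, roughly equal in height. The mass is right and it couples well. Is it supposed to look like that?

Yes, that's exactly how it should look. The phosphorus is a stereocentre, and because the morpholino ring is already a single enantiomer, the two configurations at phosphorus give a pair of diastereomers. They form in roughly equal amounts and have slightly different shifts, so you see two close lines in the proton-decoupled phosphorus spectrum. A ratio a little off 1:1 is also normal, since chromatography can enrich one of them.

With the right mass and good coupling, you can carry on using it as it is. Standard morpholino oligomers are made from this mixture, and you would only need to separate the isomers to make stereodefined linkages. For the same reason, you may see doubled proton and carbon signals, two close TLC spots or a split HPLC peak.

The changes that would matter in a later spectrum are these:

- New phosphorus peaks well away from the pair, usually upfield, suggest hydrolysis or related breakdown products.
- Trityl alcohol appearing in the proton spectrum or on TLC indicates detritylation, usually from traces of acid.

Keep today's spectrum as a reference in case coupling ever drops off. Store the monomer dry under inert gas at −20 °C, and let the bottle reach room temperature before opening. For future NMR checks, use fresh, dry solvent and run the sample promptly, because old deuterochloroform can be acidic enough to remove trityl and make a good batch look bad.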